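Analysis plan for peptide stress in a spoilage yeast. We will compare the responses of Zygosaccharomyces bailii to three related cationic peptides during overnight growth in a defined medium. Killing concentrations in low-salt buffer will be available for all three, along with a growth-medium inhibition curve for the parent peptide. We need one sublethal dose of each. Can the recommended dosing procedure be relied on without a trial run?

The selection rule can be fixed now, but the doses require a trial run. We will not apply the parent's buffer-to-medium ratio to its variants. Against Candida albicans in dilute RPMI cultures, one cecropin D-derived peptide inhibits growth at its buffer killing concentration, whereas a close analogue needs about 30 times its own. That is enough to show that kinship does not guarantee a shared correction. It is known for only one pair and strain, so neither ratio can be assumed for our yeast.

Each peptide will be diluted twofold in the final medium, below and above its buffer value, at the intended density and exposure time. We will express XTT reduction relative to untreated cells, locate 90% inhibition, and test lower doses with Sytox Orange, confirming that both readouts work in this species. If no dose combines partial inhibition with mostly intact membranes, we will use finer steps. Any claim of survival will rest on colony counts. The main experiment will use the qualifying dose from each peptide's own curve.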